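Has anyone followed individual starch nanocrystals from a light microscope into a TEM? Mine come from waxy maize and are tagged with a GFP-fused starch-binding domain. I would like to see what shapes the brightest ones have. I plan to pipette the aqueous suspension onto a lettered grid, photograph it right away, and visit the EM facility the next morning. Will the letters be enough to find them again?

Best answer: Your grid dries after the first photograph, which can scatter or clump the particles however well you know the letters. Predrying would dim the GFP.

Hold them in 1% gelatin, which should preserve their positions, glow and TEM visibility. Mix dilute suspension and 2% gelatin equally by mass, give it 15 minutes at 45 °C, and cool to room temperature. Apply 5 µL, blot after 2 minutes, photograph promptly, and dry without rinsing. This is a cellulose recipe, so check that your starch tolerates warming and that neighboring particles match across images.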